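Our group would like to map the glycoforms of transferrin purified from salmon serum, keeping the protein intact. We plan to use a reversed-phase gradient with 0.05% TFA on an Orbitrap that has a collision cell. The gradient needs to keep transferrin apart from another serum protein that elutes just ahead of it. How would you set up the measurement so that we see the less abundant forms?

Start by checking for TFA adducts, which take signal from each glycoform and can bury the rare ones. Look above each parent at n × 113.993/z, for n from one to three and charge z. If they are negligible and your signal is adequate, leave the method as it is.

Otherwise, try All Ion Fragmentation (AIF) at the lowest collision energy. It removes most adducts from recombinant human chorionic gonadotropin on an Exactive Plus, whereas simply halving TFA leaves them. That benefit isn't established for your protein or for serum-derived samples. In-source collision-induced dissociation works for some glycoproteins but can fail, so don't rely on it untested.

With identical column and source settings, acquire one preparation in each mode and without dissociation. Measure parent intensity and adduct-to-parent ratio for a major, an intermediate and a minor glycoform. Also check whether either mode lowers sialylation relative to the undissociated run.

Full replacement of TFA with 0.05% difluoroacetic acid, with AIF on, nearly eliminates the hormone's adducts but costs resolution. Your close neighbour leaves little to spare, so keep TFA and use the most helpful mode that preserves the pattern.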